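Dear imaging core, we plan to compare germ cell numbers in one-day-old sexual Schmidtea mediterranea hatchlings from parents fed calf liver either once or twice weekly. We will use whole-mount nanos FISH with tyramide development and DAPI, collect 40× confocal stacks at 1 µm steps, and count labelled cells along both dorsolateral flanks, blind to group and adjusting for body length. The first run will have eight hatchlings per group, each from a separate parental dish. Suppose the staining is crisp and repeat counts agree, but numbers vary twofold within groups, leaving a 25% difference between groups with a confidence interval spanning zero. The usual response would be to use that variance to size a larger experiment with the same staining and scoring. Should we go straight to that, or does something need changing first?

Before we scale up, let's ask whether the spread comes from the animals or from how we measure them. Much planarian staining is done on larger worms, and hatchlings are more fragile and have far fewer germ cells. We might worry about damaged tissue or barely detectable nanos, but crisp, countable labelling argues against both. Tyramide can blur neighbouring cells together in dense adult testes, but hatchlings have only sparse cells and small clusters, and DAPI with 1 µm steps samples each nucleus several times. Together with agreeing blind counts, that gives us no reason to change the scoring.

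Could the animals be poorly matched? Embryos share yolk within a capsule and need not hatch at exactly the same stage, so some variation in a developing germline is expected. We already fix age and adjust for length, and what remains is included in our variance estimate. Taking each hatchling from a separate parental dish also means we have independent replicates of the feeding treatment.

Is the inconclusive result itself suspicious? If we assume roughly normal scatter, a twofold range among eight animals suggests a standard deviation near a quarter of the mean. That gives a 95% interval on the group difference of roughly plus or minus 27%. An observed 25% difference could therefore easily span zero with a perfectly sound assay. We have what looks like ordinary biological variation in a small sample.

So yes, I am fairly confident we should go straight to the larger experiment with the same staining and scoring, still using one hatchling per dish. Since the pilot's 25% is imprecise, we should size it from the length-adjusted variance and the smallest difference we would care about.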